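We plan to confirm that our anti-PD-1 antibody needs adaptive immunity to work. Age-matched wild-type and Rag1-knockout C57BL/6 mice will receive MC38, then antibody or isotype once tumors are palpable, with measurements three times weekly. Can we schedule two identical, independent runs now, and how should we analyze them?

Testing a deficient host against a small challenge can mislead, because a remnant of the missing function may do the whole job. Mice with under a fifth of their T cells can still respond to anti-PD-1 against just-palpable MC38, and repeating such an experiment would simply hide the deficit twice.

That requires a remnant, however, and Rag1 knockouts have no mature T or B cells. No tumor is small enough for absent cells to control.

Book both runs. MC38 responsiveness differs among laboratories, so check as usual that your wild-type mice benefit. Fit log volume in a mixed model that accounts for mouse and run, and test the genotype × treatment × time interaction.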